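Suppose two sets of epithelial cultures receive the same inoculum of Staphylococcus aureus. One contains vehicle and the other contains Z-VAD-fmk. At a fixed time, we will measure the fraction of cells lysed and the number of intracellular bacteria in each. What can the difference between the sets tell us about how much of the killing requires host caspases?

Begin with what produces lysis. Write it as L(N, P, C), where N is bacterial number, P is staphopain A activity and C is caspase activity. P belongs here because this bacterial protease hastens epithelial death. Whether C matters is our question.

Z-VAD-fmk inhibits both caspases and purified staphopain A. Its effect on P inside cells is unknown, so we cannot assume that P stays fixed. With primes marking treated cultures:

Protection = L(N, P, C) − L(N′, P′, C′).

Matching counts establish only that N′ is about equal to N. Two inputs remain free to change, even before we consider other host proteases, and one difference cannot separate them. A positive value thus measures "Z-VAD-fmk-sensitive" death.

To isolate C, we need to change it by another route. Infecting normal and caspase-deficient cells without the drug, at comparable bacterial loads, aims to give:

Caspase contribution = L(N, P, C) − L(N, P, deficient C).

Merely detecting caspase activity shows that C exceeds zero, which does not make this difference positive. We therefore add the drug-free comparison and base any claim of caspase dependence on it.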